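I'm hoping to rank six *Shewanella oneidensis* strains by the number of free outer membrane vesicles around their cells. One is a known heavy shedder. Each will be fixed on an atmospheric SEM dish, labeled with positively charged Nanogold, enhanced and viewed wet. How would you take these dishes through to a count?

Follow the gold with the full modified NCMIR counterstain. In *Flavobacterium johnsoniae*, gold alone leaves released vesicles indistinct even beside crisp cells.

In a hood, with water rinses between, apply 2% osmium tetroxide/1.5% potassium ferricyanide in calcium-containing cacodylate (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes).

*Shewanella* may differ, so view your heavy shedder with and without counterstain. If only counterstaining reveals vesicles, and stained medium alone is clean, rank the strains from counterstained dishes.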